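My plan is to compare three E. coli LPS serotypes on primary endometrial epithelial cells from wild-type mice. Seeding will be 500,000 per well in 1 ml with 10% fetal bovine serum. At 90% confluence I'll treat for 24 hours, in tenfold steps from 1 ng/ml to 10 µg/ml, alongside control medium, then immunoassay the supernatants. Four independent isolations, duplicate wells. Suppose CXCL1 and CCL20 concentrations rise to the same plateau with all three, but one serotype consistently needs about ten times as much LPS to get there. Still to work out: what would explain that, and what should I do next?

The same plateau with a shifted curve means similar maximal activity but lower potency per unit mass. Cell death is a poor explanation. Epithelial cells generally tolerate these doses for 24 hours, both chemokines depend largely on new synthesis, and killing would be unlikely to give three matching plateaus.

LPS is dosed by weight, but TLR4 and MD-2 recognise its lipid A. Longer O-antigen chains or more inert material mean less lipid A per nanogram. Differences in acylation, phosphorylation or aggregation could also shift potency, and these can vary by batch as much as by serotype. Tenfold steps give only a coarse estimate of the gap.

The likeliest explanation is that the weaker preparation delivers less active lipid A per nanogram. Next I will repeat with threefold steps and a second ultrapure lot of each, fit EC50 values per isolation, and express doses by lipid A content, measured as 3-hydroxymyristate. If the curves converge, the difference was quantity. If the gap persists, I will compare lipid A structures by mass spectrometry.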